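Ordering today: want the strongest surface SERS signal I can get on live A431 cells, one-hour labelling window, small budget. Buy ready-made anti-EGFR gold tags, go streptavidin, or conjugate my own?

Go streptavidin: order ready-made streptavidin SERS tags and a biotinylated antibody against the extracellular domain of EGFR, such as clone 528 or biotinylated cetuximab. A431 cells carry roughly one to two million receptors each, so tag brightness and access will limit you more than antigen will. Choose tags around 50 to 80 nm with a reporter resonant near your laser, and check that they include one, since plain streptavidin gold gives little signal.

Stain with 5 to 10 µg/mL antibody for 15 minutes, wash twice, add tags for 30 minutes with gentle rocking, and wash three times. Start at the supplier's concentration and try threefold higher alongside. Work at 4 °C to keep EGFR on the surface, in HBSS with 1% BSA. Avoid RPMI, whose biotin blocks streptavidin, and remove any azide from the tags. Include a no-antibody control, and image promptly at low power, preferably at 785 nm if the tags suit it.

Ready-made anti-EGFR tags are better if you find an affordable version validated on live cells, as you get one step and nearly the whole hour for binding. Conjugating your own pays off over many experiments, but expect a week or more of optimisation.

Label the cells while adherent if you can, because trypsin can strip surface EGFR and spinning pellets free gold with the cells.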